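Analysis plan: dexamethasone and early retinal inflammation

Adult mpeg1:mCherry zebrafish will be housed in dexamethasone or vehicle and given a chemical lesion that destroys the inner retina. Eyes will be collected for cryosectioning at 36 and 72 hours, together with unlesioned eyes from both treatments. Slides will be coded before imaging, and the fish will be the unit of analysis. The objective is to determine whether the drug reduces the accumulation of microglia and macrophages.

The primary outcome will be L-plastin-positive cells, irrespective of mCherry. The reporter covers essentially all leukocytes in undamaged retina but misses many apparent macrophages soon after a lesion. If dexamethasone altered reporter expression, a red-cell count could also mistake that change for a change in abundance.

We will stain 5 µm sections for L-plastin in far-red, with DAPI, and score the inner retina in four non-adjacent sections per fish. Intact nuclei within stained cytoplasm will count, and engulfed pyknotic nuclei will not. Density per 100 µm will equal 100 × count / length in µm along the outer nuclear layer's base.

Neighbouring sections from every treatment and time will receive Mpx and H&E staining. We will interpret counts as microglia plus macrophages only if neutrophils are rare and irregular, vacuolated, debris-laden cells predominate. Otherwise, we will subtract neutrophil density.

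Because the reporter shortfall is known from one lesion model and remains unquantified, each group's reporter-negative fraction will be reported separately as 1 − (double-positive cells / L-plastin-positive cells).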